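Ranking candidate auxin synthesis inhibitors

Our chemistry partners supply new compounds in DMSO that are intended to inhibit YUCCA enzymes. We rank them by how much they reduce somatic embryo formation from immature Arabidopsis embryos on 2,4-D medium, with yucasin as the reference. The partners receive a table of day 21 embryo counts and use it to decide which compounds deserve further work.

A ranking made by dissecting straight onto the compounds could award first place to whichever one kills fresh explants. Yucasin itself can kill them all under those conditions, even while solvent controls flourish.

1. Hold explants for one day on solid B5 with 2% sucrose and 4.5 µM 2,4-D before applying yucasin. This keeps the reference tissue alive and still precedes detectable new embryo identity by roughly five days.
2. Pilot each candidate with both day 0 and day 1 exposure, and compare survival. The yucasin warning is one laboratory's unquantified observation, and it is not universal, since NPA and 1-NOA can be present from dissection.
3. Screen several doses on a common schedule that the explants tolerate. Move the 0.1% DMSO controls as well, to equalize handling.
4. Track growth and bleaching throughout, because final counts cannot distinguish death from inhibition.
5. Replate on day 14 onto half-strength MS with 1% sucrose, omitting 2,4-D so that embryos develop, and count on day 21.
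6. Rank only treatments with confirmed survival. List lethal ones separately, since their zeros do not demonstrate YUCCA inhibition.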